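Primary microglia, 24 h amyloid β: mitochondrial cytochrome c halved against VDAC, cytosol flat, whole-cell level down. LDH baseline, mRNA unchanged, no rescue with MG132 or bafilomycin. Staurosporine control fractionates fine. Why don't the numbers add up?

They only have to add up if the cells keep their cytochrome c, and your whole-cell blot says they don't. My best bet is that it's in the medium. Microglia given amyloid β appear to export released cytochrome c in microvesicles, which can leave the cytosol flat without raising LDH. That isn't established for primary cells, so check it directly.

I'd consider these explanations, roughly in this order.

- It has left in vesicles. Clear treated and untreated medium at 800 g for ten minutes at 4 °C, adding those cells to the harvest, then spin at 10,000 g for 30 minutes. Blot that pellet for cytochrome c, plus VDAC to flag shed mitochondria or apoptotic bodies. If protein is still missing, test the remaining medium by ELISA with and without detergent, including a medium-only blank.
- Less mature protein is being made, or more is degraded within mitochondria. Unchanged mRNA doesn't exclude reduced translation, import or haem attachment, and neither inhibitor directly blocks mitochondrial proteases. Blot COX IV, a matrix marker such as HSP60, and another intermembrane protein such as Smac. Isolated cytochrome c loss points towards its own synthesis or turnover, while parallel COX IV loss suggests broader respiratory chain depletion.
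- It was released earlier and then cleared. A single 24-hour sample would miss this, and baseline LDH doesn't exclude apoptotic cells being eaten by neighbouring microglia. Look for an early cytosolic peak, cleaved caspase-3 and falling cell counts.
- The measurement exaggerates the loss. VDAC may have risen, or modified or aggregated cytochrome c may be detected poorly. Normalise both to total protein, lyse directly in hot SDS buffer and try an antibody against a different epitope.

Start with the vesicle pellet, and run the extra markers and second antibody on your existing lysates. Then collect cells and medium at 3, 6, 12 and 24 hours, loading equal cell equivalents of mitochondria, cytosol and vesicles. Include Q-VD-OPh at 10 to 20 µM in one arm to preserve any cells that release. Also confirm that MG132 raised ubiquitin conjugates and bafilomycin raised LC3-II, since a short late pulse can't restore protein already lost.

If nothing appears in the cytosol or medium, pulse labelling can separate reduced synthesis from faster turnover. For now, I'd report percentage mitochondrial loss against untreated cells, calling it net depletion until the other fractions account for it.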